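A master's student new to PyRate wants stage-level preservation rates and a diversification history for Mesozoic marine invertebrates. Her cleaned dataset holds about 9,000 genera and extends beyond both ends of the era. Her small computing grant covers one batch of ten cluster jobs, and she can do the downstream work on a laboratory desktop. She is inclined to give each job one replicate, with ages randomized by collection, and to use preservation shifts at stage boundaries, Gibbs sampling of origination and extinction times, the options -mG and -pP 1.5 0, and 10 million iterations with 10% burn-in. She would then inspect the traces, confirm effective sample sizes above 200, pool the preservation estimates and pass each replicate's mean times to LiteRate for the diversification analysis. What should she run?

With 9,000 genera there are roughly 18,000 origination and extinction times to estimate. Ordinary proposals, adequate for a few hundred taxa, would probably mix too slowly in 10 million iterations, so Gibbs sampling is worth keeping. Edge effects are a minor concern because the data extend beyond the Mesozoic. Passing mean times to LiteRate loses some uncertainty, although ten separate replicates retain the part due to dating.

The harder question is what makes the Gibbs step fast. It draws the gaps beyond each genus's first and last fossils directly, which is straightforward when all genera alive in a stage share a preservation rate. The -mG option instead lets that rate differ among genera. If the draws still use the shared rate, rare genera receive extensions that are too short and common genera extensions that are too long, while preservation is updated under a different model. This mismatch seems likely, though it depends on the installed implementation. Smooth traces and effective sample sizes above 200 would not expose it, and LiteRate would inherit the times. Omitting -mG sacrifices real variation among genera, but gives a consistent model that her single batch can plausibly fit.

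Preservation is also modeled as a series of independent finds. Randomizing ages by collection rightly keeps associated fossils together, but several congeneric species in one collection then become repeated finds at a single instant, which could inflate rates. Taxonomic cleaning does not necessarily remove these. The setting -pP 1.5 0 is reasonable, since so many stages supply ample information about the prior's rate.

She should run the ten replicates without -mG, after reducing any repeats to one record per genus per collection. The stage shifts, Gibbs sampling, prior, chain length, convergence checks and LiteRate analysis can stay as planned, with the pooled preservation rates understood as stage averages across genera.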